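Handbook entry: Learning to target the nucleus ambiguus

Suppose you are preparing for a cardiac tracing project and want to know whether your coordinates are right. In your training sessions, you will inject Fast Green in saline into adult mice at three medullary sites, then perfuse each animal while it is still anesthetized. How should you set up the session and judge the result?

A plan copied hastily from our viral protocol would wrongly add a dilution and weeks of observation to this exercise. Those precautions apply when AAV goes into the ventrolateral medulla, where it can cause sudden toxicity two to three weeks later. These mice receive only dye and never wake, so follow the ordinary training procedure.

1. Load the dye at its usual concentration, because you need a clearly visible deposit.
2. Confirm surgical anesthesia and level the skull, since a small tilt displaces a deep injection.
3. Inject 50 nl at each of three sites, 300 µm apart rostrocaudally, to rehearse covering the length of the nucleus.
4. Wait five minutes before each withdrawal, which limits backflow along the track.
5. Perfuse under deep anesthesia and section the medulla so that you can compare the deposits with the atlas.
6. Accept the coordinates if the dye covers the nucleus ambiguus and spares the dorsal motor nucleus of the vagus, which also supplies the heart. Otherwise, correct them by the measured offset.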